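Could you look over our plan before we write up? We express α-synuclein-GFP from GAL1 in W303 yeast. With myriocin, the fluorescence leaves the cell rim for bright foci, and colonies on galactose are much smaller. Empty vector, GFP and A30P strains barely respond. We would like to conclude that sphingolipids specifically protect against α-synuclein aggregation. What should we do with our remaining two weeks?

Spend them on an inert protein sent to the same membrane. When sphingolipid synthesis is blocked, even anchored GFP can form foci in most cells and become toxic. Your present controls barely load membrane trafficking, so they would miss this.

Fuse the last nine residues of Ras2 to GFP's extreme C terminus, using your existing vector and promoter. Make a Ste18 version too if you can, as its delivery route may differ. Verify rim localization, normal untreated growth and abundance comparable to α-synuclein-GFP.

Run these alongside α-synuclein, A30P and soluble GFP, each with vehicle and myriocin. Start below 1 µM and keep to doses at which soluble GFP cells grow well. Count cells with foci after about six hours of induction, and assess growth separately after about three days. Compare the constructs by treated growth divided by vehicle growth.

If the anchors behave like α-synuclein, report a general defect in handling membrane-targeted proteins and drop the aggregation claim. If α-synuclein suffers more, pursue only that excess as possibly specific.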